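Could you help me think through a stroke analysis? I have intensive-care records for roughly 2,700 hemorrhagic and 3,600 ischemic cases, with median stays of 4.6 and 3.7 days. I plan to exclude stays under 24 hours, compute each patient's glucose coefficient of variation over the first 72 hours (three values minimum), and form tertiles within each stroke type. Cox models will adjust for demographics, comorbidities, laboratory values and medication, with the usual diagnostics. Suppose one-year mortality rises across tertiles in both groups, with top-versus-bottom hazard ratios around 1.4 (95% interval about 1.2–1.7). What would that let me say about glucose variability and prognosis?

The coefficient of variation divides the standard deviation of a patient's glucose values by their mean, so it measures swings relative to the usual level. In intensive care, those swings reflect the stress response, diabetes, insulin, feeding and sampling frequency. Your Cox models then compare death rates among patients who are similar on the recorded covariates.

One thing to weigh is that the 72-hour measurement window overlaps follow-up. Requiring 24 hours and three values guarantees some survival, but every tertile shares that requirement, so it mainly defines whom the result applies to. Terminal glucose swings could contribute to the association, although deaths within the window would have to carry most of the excess to explain it away. That would tend to appear in your proportional hazards checks as a strong early effect that vanishes. Starting the clock at 72 hours among survivors would check it directly.

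With satisfactory diagnostics, you could say that greater early glucose variability is associated with higher one-year mortality in both stroke types, among patients staying at least a day. The top tertile has about a 40% higher adjusted hazard than the bottom, with roughly 20–70% compatible with the data, and the graded rise supports the association.

That makes variability a prognostic marker beyond the covariates you included. Because it may partly reflect illness severity, whether reducing it improves survival is a separate question for a trial.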